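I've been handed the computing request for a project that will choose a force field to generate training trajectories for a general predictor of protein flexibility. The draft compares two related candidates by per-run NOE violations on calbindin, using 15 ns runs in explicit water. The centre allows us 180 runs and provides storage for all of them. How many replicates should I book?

People will ask about disk space, but the centre covers that. My concern is that every added run samples the same level of variation, while the decision reaches well beyond it. The standard error then shrinks, and the error common to all runs stays put. Population geneticists see this when clustering runs agree on too few groups because each began with the same coarse setting.

Here every run inherits calbindin. Ninety per candidate would look very precise while ignoring differences between proteins, which can swamp the force-field effect. We could build the entire training set on an accidental winner.

I'll book three replicates of thirty diverse, ligand-free monomers under each candidate, which also makes 180. NOE scoring must wait for each complete triplicate, because distances need pooling into one ensemble before violations are calculated. I'll reserve time to inspect the worst violations, since one misassigned residue can sway the comparison. Metrics can pull in opposite directions, so the request will also cover J-couplings, hydrogen bonds and surface area, each analysed in a mixed-effects model with force field fixed, protein random, and replicates nested within protein for unpooled scores.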